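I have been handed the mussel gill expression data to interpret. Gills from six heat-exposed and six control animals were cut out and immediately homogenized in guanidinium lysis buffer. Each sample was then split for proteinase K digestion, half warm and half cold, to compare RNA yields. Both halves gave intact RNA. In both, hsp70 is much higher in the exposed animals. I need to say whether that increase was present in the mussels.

The usual approach is to trust a signal that survives both warm and cold digestion, which fails when living cells are being dissociated, because they can transcribe heat shock genes even on ice. That would call for 4-thiouridine labeling during digestion, with an intact labeled control.

These gills, however, were lysed before either digestion began. Guanidinium denatures the transcription machinery, so neither treatment could induce anything. I will compare exposed and control mussels as usual, counting each animal once, and report the hsp70 increase as a response of the animals.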